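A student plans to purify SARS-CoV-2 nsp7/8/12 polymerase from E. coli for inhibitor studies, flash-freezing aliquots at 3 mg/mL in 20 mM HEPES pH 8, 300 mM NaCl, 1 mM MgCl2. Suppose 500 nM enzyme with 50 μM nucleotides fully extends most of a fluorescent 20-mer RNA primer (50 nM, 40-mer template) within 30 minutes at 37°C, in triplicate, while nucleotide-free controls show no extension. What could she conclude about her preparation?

It helps to put the amounts side by side. Extending 50 nM primer by 20 bases consumes about 1 μM nucleotide, so 50 μM is ample. Enzyme outnumbers primer tenfold, and this polymerase can add 20 bases in seconds once productively bound. Thirty minutes is therefore a generous endpoint: roughly 10% active enzyme could finish the job in one round, and less would suffice with recycling.

Freezing without cryoprotectant could damage some complex, but small, rapidly frozen aliquots at 3 mg/mL, roughly 18 μM, in HEPES and salt should survive reasonably well. Losses would have to be nearly total to abolish this signal, and extension by a thawed aliquot would exclude that. Partial losses would go unseen without changing the finding that it is active.

A contaminating host enzyme is also a poor explanation. Efficient, nucleotide-dependent conversion to a discrete, template-length product is what the purified polymerase should give, whereas tailing enzymes would generally give heterogeneous lengths.

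She can conclude that her preparation contains active RNA-dependent RNA polymerase and is a sound starting point for inhibitor studies. The endpoint does not give its active fraction or specific activity. Before measuring potency, she should run a time course and enzyme titration on thawed aliquots and choose conditions where extension is still incomplete, so that partial inhibition is visible.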